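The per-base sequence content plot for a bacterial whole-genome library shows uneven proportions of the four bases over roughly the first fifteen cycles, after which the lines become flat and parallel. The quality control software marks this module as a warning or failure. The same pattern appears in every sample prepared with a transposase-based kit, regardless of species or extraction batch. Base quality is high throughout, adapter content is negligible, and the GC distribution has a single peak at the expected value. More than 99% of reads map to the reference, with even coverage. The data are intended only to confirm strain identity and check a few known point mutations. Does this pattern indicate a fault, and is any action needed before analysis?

No, this is the normal signature of a transposase-based library, and no corrective action is needed. The transposase has a mild sequence preference at its insertion sites. Because every read begins at one of those sites, certain bases are overrepresented in the first ten to fifteen cycles. The quality control module assumes random fragmentation, so it routinely flags these libraries.

The affected bases are real genomic sequence and have been read correctly. Trimming them would make the plot look better, but would discard good data without changing where the fragments began. The high mapping rate and even coverage show that the preference is having no meaningful effect here.

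Proceed with mapping and variant calling as usual, for example with Snippy or breseq. For each known mutation, look for at least 20 or so good-quality reads, with both strands represented and about 90% or more supporting the expected base. A quick look at each site in IGV is worthwhile. For strain identity, use the genome-wide SNP count against the expected reference, since a closely related strain can also give a very high mapping rate.

If the flag needs explaining in a report, it is enough to state that the initial base composition bias is characteristic of tagmentation and that no trimming was applied for it.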